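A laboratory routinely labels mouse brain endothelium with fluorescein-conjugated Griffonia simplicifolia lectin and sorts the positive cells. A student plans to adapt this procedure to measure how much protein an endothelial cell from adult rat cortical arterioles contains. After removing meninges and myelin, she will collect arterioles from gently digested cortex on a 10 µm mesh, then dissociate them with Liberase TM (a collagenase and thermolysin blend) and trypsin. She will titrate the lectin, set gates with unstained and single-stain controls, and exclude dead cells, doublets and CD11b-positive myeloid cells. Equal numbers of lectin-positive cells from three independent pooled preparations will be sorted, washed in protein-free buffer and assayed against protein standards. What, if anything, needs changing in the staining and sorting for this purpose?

The result is total protein divided by sorted events, so I need those events to be single endothelial cells. Dead cells and doublets are excluded, and the protein-free wash deals with carried-over albumin. The lectin also binds microglia and macrophages, but the CD11b gate is there for that.

Could the proteases remove the lectin's targets? Trypsin and thermolysin can trim surface glycoproteins, but titration on the digested cells should reveal a serious loss of signal. That wouldn't tell me which cells are staining, though.

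This is where the transfer from mouse worries me. The lectin recognizes terminal sugars, chiefly alpha-galactose, whose distribution varies with species and vessel type. It can label rat endothelium, but that doesn't establish that it distinguishes endothelium from the rest of a rat arteriolar wall. She is deliberately enriching vessels wrapped in smooth muscle, so mural cells could rival or outnumber her target cells. If they bind lectin, directly or through attached basement membrane, they will pass as live, single, CD11b-negative events. Unstained and single-stain controls cannot identify them, and three preparations would repeat the same mistake.

Would that shift the answer much? If, for illustration, 30% of events were smooth muscle cells with twice the protein, the estimate would be 30% too high. A bulk protein assay would give no warning. I don't know that this contamination occurs, but success in mouse cannot rule it out.

I would therefore stop using lectin positivity as the definition of endothelium. She should sort CD31-positive, CD11b-negative live singlets using a rat-reactive antibody shown to work after her digestion. Before collecting for protein, she should fix one pilot sort and stain for endothelial ERG and smooth muscle actin, confirming purity with intracellular markers that the proteases cannot reach.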